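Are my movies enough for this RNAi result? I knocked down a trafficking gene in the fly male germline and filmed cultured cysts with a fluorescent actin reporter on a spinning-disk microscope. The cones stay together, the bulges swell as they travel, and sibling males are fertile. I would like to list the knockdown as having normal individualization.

Cones can travel in formation, with a large bulge, and leave spermatids unenclosed. Even with half the cysts failing, the rest can keep males fertile. How often this happens is unclear, so check by transmission electron microscopy of testis cross-sections from several knockdown and matched control males. Choose mature cysts, which lie centrally and have dark major mitochondrial derivatives. Score individual membrane enclosure and cytoplasm removal separately, since enclosed spermatids can retain cytoplasm. Write "normal" only if both defective fractions, calculated per male, match controls within a preset margin.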